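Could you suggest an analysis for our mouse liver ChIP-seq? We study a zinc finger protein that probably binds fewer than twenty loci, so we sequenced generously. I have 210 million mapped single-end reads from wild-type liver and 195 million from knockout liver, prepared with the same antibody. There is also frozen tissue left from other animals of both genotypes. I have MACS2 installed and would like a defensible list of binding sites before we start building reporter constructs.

Data like yours arise when an antibody enriches a few short stretches of DNA over a large genomic background. Nearly all the reads in both libraries are background, and the knockout shows what is recovered without the protein. MACS2 compares the two after scaling the larger library down to the smaller.

That comparison can lose real sites when a sparsely binding factor's ChIP is roughly ten or more times deeper than its control. In that case, it is worth calling peaks on several random ChIP subsets near the control's depth. Your libraries, at 210 and 195 million reads, differ by less than ten percent. There is almost nothing to scale, and discarding reads could cost you weak sites. Use both libraries whole.

1. Check mapping quality and duplication in each library, so that you know both are technically sound.

2. Estimate the fragment length, L, by strand cross-correlation. With so few sites, a normalized strand coefficient below 1.05 is expected. Relative strand correlation is a better guide to quality.

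3. Run `macs2 callpeak -t wt.bam -c ko.bam -g mm -q 0.05 --nomodel --extsize L -n liver`, substituting your estimate for L. Supplying the length helps because MACS2 may find too few peaks to build its own model.

4. View every peak beside the knockout track. A convincing site is enriched in the wild type alone. Do not be alarmed if fewer than 1% of reads fall in peaks, since twenty loci cover very little of the genome.

5. Look at the tracks around known or related target genes for weak enrichment that was not called. Report anything you add by eye separately.

6. Use the frozen tissue for a biological replicate or for ChIP-qPCR in both genotypes, and build your reporters from the sites that are confirmed.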